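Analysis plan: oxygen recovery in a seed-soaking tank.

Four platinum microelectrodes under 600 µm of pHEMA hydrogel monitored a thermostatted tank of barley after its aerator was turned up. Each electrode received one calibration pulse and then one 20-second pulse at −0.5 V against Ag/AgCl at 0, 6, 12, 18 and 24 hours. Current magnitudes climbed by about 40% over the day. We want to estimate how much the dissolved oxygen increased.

Convert each current to oxygen with that electrode's own calibration, and interpret the climb as a real increase. Use the mean magnitude over the last 5 seconds of each pulse. Subtract each electrode's starting concentration from its later values, and report the mean change and standard deviation at each time.

The schedule justifies this ordinary treatment. Platinum under thick pHEMA can gain signal from being pulsed, by roughly 0.1% per pulse, which becomes serious when readings every few minutes add up to hundreds of pulses. These electrodes received only six each, including calibration. The expected gain is therefore about 0.6%. That rate is only a first estimate, but even several times as much could not explain a 40% climb. Six hours is also ample for oxygen to diffuse back between readings. We will apply no pulsing correction and run no separate interval test.

We will finish with the usual air-saturated check. If material from the grain has fouled the sensors, we will note that the reported increase may be an underestimate.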